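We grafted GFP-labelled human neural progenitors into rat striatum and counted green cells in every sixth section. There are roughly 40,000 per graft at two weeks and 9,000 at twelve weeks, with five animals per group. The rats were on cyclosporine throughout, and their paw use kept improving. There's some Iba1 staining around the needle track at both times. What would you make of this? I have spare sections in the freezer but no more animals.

I wouldn't call this 78% graft loss yet. My first suspicion is that many cells have switched GFP off, which is common as neural progenitors differentiate, particularly with CMV or retroviral promoters. Some real death is also likely, and your spare sections can separate the two.

Stain a matched series from every animal for human nuclear antigen or Ku80, with anti-GFP and DAPI. Use the ungrafted striatum as your negative control and two-week grafts as your positive. If human nuclei hold steady while the GFP-positive fraction falls, the reporter has been downregulated. If both fall together, you have lost cells. Put the human marker in far red and require an intact nucleus, because autofluorescent macrophages can inflate green counts, especially early on.

Count blind, using an optical fractionator if section thickness permits, and include the corpus callosum and surrounding striatum, since migrating cells are easily missed. If the antibodies fail on stored tissue, try citrate retrieval, then human Alu in situ hybridisation.

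Iba1 around the track is expected after injection and doesn't by itself indicate rejection. Cyclosporine doesn't always protect xenografts, though, so if human counts are down, add CD3, CD8 and CD68. Infiltration through the graft or cuffs around vessels would argue for checking drug troughs or using nude rats in any future study. Loss without infiltration favours ordinary attrition, although you could have missed an earlier rejection episode.

The improving paw use is compatible with either outcome. A small graft, trophic effects, practice or spontaneous recovery could each produce it, and attributing it to the graft requires a sham comparison. If sections remain, pair the human marker with NeuN and a glial marker to see what the survivors became, but spend your best series on the human nuclear count.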